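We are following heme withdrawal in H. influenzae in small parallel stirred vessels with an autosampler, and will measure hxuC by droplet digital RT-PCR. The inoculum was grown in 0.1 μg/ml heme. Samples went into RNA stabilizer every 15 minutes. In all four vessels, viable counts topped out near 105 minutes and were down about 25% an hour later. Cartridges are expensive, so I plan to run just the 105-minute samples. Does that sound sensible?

Save the cartridges until you have corrected the inoculum. That later 25% loss warns that RNA may already have been erratic at 105 minutes, or sooner. Digital PCR would simply count those inconsistent transcripts precisely.

Rerun the vessels from seeds grown with about 2 μg/ml heme, keeping a 0.1 μg/ml set alongside. Follow viability well past your last sample, and compare total RNA and hxuC yields between independently seeded vessels at each time you intend to report. Counts cannot tell you how large the scatter is, so proceed only when survival holds and those yields agree.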